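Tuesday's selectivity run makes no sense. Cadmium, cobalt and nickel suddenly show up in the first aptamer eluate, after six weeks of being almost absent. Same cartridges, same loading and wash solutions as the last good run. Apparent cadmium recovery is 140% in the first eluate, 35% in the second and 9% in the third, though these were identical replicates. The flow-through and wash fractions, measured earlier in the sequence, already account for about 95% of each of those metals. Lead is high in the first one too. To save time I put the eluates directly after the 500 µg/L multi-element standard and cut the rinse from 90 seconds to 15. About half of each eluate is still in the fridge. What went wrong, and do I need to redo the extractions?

This is almost certainly carryover from the 500 µg/L standard, and you probably don't need to redo the extractions. A 15 second rinse left standard in the sample introduction system, and it washed out through the next three samples, giving 140%, 35% and 9%. The cartridges can't have supplied that much cadmium from this load, because about 95% was already in the flow-through and washes. The high lead in the first eluate fits too.

Remeasure the saved halves. Restore the 90 second rinse, and after calibration run acid blanks until all four metals are back at baseline. Then run the eluates in reverse order with a blank between them, followed by a low check standard. Keep the high standard well away from them. Let the eluates reach room temperature and mix them first, and if volume is tight, dilute a portion so that you keep a reserve. You should see cadmium, cobalt and nickel at about 5% or less, and lead agreeing across the replicates.

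To confirm the cause without using any sample, finish the session with the 500 µg/L standard followed by three blanks on the 15 second rinse. They should show a similar decay. Tuesday's raw data may also show the signal falling between successive readings of the first eluate.

If the saved eluates are still high after clean blanks, the metal is in the tubes. The probe could have carried standard into them if these are the same tubes it sampled on Tuesday. Otherwise, run a blank elution to check the eluent and cartridges. Only then would I repeat the extractions.

Discard Tuesday's values for all three eluates, including lead, rather than trying to correct them. The flow-through and wash results should stand, provided their blanks and checks passed. To save time in future, order samples from low to high concentration and lower the top standard if your samples allow.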